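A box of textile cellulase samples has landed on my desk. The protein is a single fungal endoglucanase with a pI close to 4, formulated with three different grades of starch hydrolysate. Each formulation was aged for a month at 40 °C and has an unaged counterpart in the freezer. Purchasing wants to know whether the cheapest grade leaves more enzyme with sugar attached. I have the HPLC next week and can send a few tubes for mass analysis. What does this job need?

I should run boronate affinity with only 100 mM ammonium acetate for loading, tune that against unaged enzyme, and elute with 400 mM sorbitol. Copying the familiar 250 mM recipe, or adding magnesium, risks holding unglycated molecules of such an acidic protein. All three grades might then look bad, with their real differences buried.

My order of work is as follows.

1. I'll strip out hydrolysate and other UV absorbers by size exclusion.
2. I'll weigh 7.71 g ammonium acetate per litre and titrate to pH 8.6 with sodium hydroxide. The eluting version also gets 72.9 g sorbitol per litre.
3. I'll set the 7.5 × 75 mm TSKgel Boronate-5PW to 40 °C and 0.8 mL/min. My program needs a 6-minute load, a 10-minute elution, a 5-minute wash in 100 mM acetic acid, and re-equilibration.
4. I'll spend most of my time on a salt series with one aged and unaged pair. I want the smallest unaged bound peak I can reproduce. Precision may collapse below 100 mM, though that limit comes from just one enzyme and column type, so I must find mine.
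5. I'll raise the sorbitol until the eluted area stops growing. Otherwise, protein left on the column could flatter a poor grade.
6. I'll submit both fractions for intact mass analysis. Aged material will also bind less at low salt, which alone is no reason to add it back. I would need to see considerable glycated enzyme, at +162 Da per glucose, escaping. I'll also watch for bound species without added sugar, such as a −18 Da aging product, since subtracting unaged values would leave that error in place.
7. I'll subtract blanks at 280 nm and compute bound / (bound + flow-through). Purchasing gets apparent glycation for each grade, aged and unaged side by side.

If anyone wants activity data, I'll acidify the fractions with acetic acid at once, in case this enzyme tolerates alkali poorly.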